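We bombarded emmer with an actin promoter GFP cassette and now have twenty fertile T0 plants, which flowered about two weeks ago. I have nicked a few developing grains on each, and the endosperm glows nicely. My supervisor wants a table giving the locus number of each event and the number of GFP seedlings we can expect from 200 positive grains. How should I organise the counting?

Build the table around paired scores of endosperm and seedling from the same grain. In bombarded wheat, fluorescent endosperm quite often accompanies a dark embryo despite a constitutive promoter, while the opposite is less common. Silencing of complex inserts or the different dosage in triploid endosperm might explain this, but neither is proven.

For now you can pencil in 180 seedlings per 200 positives. That average has a narrow basis and hides very uneven losses: many events will give nearly 200, and the odd one may give zero. Replace it with a measurement for every event, including those with perfect 3:1 endosperm counts.

1. At 20–25 days after anthesis, take around 60 grains per plant if you can spare them, regardless of fluorescence. Score each endosperm, put its embryo at a labelled position on germination medium, and score that a few days later.
2. Make four columns: a for both positive, b for endosperm alone, c for embryo alone, and d for both dark.
3. Enter 200 × a/(a+b) as the forecast. Where b is zero among n positive endosperms, give 3/n as the approximate 95% ceiling on the failure rate.
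4. Compare the endosperm counts, (a+b):(c+d), and the embryo counts, (a+c):(b+d), with 1:1, 3:1 and 15:1. Reject any ratio whose chi-square exceeds 3.84, and write "none fits" where necessary. Judge agreement from columns b and c, because equal ratios can conceal mismatched grains.
5. Head the locus column "expressing loci". An event with several Southern bands can still give 3:1.
6. Pot up plants on the strength of their own fluorescence. Run PCR on the dark seedlings to find which carry a silent transgene, and score expression again in the T2.

Carry several independent events forward, because sowing more cannot rescue one whose embryos never express.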